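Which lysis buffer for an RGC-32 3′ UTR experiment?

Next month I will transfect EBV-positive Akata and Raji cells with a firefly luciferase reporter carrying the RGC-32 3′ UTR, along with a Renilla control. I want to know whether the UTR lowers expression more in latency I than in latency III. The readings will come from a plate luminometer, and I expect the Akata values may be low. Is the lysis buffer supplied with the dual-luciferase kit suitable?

Yes, use the kit buffer. Lysis conditions do matter in these lines when you are detecting RGC-32 protein itself on a western blot. There, 4% SDS sample buffer can give a falsely empty latency I lane, and you add 300 mM NaCl to see the faint band. Your readout is light from luciferase, and the only part of RGC-32 involved is an untranslated stretch of RNA. Nothing you measure depends on recovering RGC-32 protein, so the assay needs no extra salt.

Transfect each line with the UTR reporter and, in parallel, the same vector without the UTR, including Renilla in both. Lyse as the kit directs and subtract the background from untransfected cells. Divide firefly by Renilla for each well to allow for transfection efficiency. Then divide the UTR reporter's ratio by the control vector's ratio within each line.

Compare those values across independent transfections, and if Akata's is consistently lower, conclude that the UTR represses the reporter more strongly in that line.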